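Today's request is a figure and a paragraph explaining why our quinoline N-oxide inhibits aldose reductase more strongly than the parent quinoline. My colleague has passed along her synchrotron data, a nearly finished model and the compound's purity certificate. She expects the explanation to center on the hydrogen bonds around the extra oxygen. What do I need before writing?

Locate the oxygen in a simulated-annealing omit map first, leaving out the ligand and site waters. Despite pure stock, it can migrate from nitrogen to carbon, apparently in the beam, though evidence is slim. I will exclude a ring flip and see which atom carries it, since testing only for loss misses relocation. If it moved, we deposit the observed isomer, probably the 2-quinolone, name both compounds, and leave that oxygen's contacts out of our potency argument. Otherwise we keep the N-oxide, acknowledging any ambiguity in the map.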